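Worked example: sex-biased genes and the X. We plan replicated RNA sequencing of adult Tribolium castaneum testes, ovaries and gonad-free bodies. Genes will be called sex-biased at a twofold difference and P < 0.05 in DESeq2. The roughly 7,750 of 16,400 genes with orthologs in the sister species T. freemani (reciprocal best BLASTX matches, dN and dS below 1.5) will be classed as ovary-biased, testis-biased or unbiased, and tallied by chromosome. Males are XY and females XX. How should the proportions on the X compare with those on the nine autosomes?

Consider what an X-linked gene experiences in each tissue. In an ovary it sits in cells with two X copies for every two sets of autosomes. In a testis it has only one. Male somatic cells can largely make up that difference, but germ cells often compensate poorly, and as they enter meiosis the largely unpaired X may be turned down further. An adult testis is full of such cells and their descendants, so this is the state you will sample.

That matters because losing compensation gives about a twofold difference, exactly where your cutoff sits. Many otherwise ordinary X-linked genes will cross into the ovary-biased class, while an X-linked gene needs roughly fourfold higher output per copy to be called testis-biased. DESeq2 won't remove this, since its normalisation is dominated by autosomal genes. These are real expression differences, though they needn't reflect selection for female functions.

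The ortholog filter deserves a thought, because it drops over half the genes and will preferentially lose fast-evolving or duplicated ones, including many testis genes. However, that loss affects both the X and the autosomes. To create or reverse the contrast, it would have to remove particular expression classes much more heavily from one than the other. Between sister species, a divergence ceiling of 1.5 is permissive, and nothing here suggests a chromosome-specific loss that could rival a twofold shift across the X. It may change the absolute percentages, and tallying all expressed genes will show by how much.

I would expect the X to carry a clearly higher proportion of ovary-biased genes than any autosome, plausibly twice as high or more as a rough estimate, and lower proportions of testis-biased and unbiased genes. The nine autosomes should be fairly similar to one another. Compare X-to-autosome expression across your tissues: a low ratio in testes, with ratios much nearer one in ovaries and gonad-free bodies, would point to incomplete compensation or X suppression in the testis as the main cause.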